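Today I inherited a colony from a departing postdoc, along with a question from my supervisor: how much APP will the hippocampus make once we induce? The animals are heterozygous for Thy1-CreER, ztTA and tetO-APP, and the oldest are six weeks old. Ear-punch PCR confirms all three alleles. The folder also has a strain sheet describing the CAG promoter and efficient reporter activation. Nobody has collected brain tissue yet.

It is tempting to promise a high level, but the PCR only tells me the parts are present, and the strain sheet describes a different cross. My best guide is the closest complete combination. With neuronal CreER and tetO-APP, ztTA can be entirely silent. My answer is therefore endogenous APP only, until I see otherwise. I will request ROSA-LNL-tTA now, since it should deliver two- to threefold even without CAG.

I should still test the mice I have, because the failure is unexplained and known from just one laboratory. After checking tamoxifen tolerability, I will induce about four triples at eight weeks and harvest two weeks later. Untreated triples, nontransgenics, responder-only mice and converter-plus-responder mice will be my controls.

The first blot gets 6E10 and a known positive lysate, to show whether human APP exists at all. The second gets Y188, and I will divide each APP/GAPDH value by the nontransgenic average. If only the positive lysate reacts with 6E10 and the quotient sits near 1, I will switch converters.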